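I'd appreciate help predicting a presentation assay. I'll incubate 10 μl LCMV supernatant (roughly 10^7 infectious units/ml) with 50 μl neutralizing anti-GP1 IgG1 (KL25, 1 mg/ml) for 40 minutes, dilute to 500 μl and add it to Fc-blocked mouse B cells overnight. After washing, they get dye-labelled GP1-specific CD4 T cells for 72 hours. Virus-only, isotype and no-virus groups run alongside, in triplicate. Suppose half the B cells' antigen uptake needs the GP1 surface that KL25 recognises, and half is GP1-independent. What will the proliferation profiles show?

Let's start with the amounts. We have 10^5 infectious units and 50 μg of KL25, giving roughly 5 μM antibody during preincubation and 0.7 μM overnight. Even allowing for many noninfectious particles and shed GP1, masking should stay saturated.

Could bivalent antibody also clump the virions? To mimic masking, it would have to trap much of the antigen. But crosslinking needs a free site on a second particle, and at this excess we coat those sites within seconds, while such dilute virions take minutes or longer to meet. Aggregation should be minor.

The antibody's Fc could add an uptake route, but we have blocked FcγRIIB, which is poor at delivering antigen for presentation in B cells anyway. Washing then removes free antibody and virus, and the T cells read processed peptide on MHC II, so neutralized virions still supply antigen.

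We therefore expect several dye-dilution peaks with virus alone, a matching isotype profile, and an essentially undivided no-virus peak. KL25 should give reduced but persistent proliferation, with more undivided cells and probably fewer in the late divisions. Halving uptake needn't exactly halve proliferation: the gap will be clearest if antigen is limiting, and small if the T cell response is near saturation.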